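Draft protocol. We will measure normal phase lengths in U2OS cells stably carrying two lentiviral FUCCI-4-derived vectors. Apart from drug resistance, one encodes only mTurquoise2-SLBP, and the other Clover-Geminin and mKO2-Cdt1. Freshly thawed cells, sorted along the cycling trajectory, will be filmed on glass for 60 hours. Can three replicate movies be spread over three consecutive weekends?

Comments. Every cell carries reporters, and its timing will be called normal. A label that binds working machinery can change its pace, and replicates merely repeat that error. In full FUCCI-4, the concern is the histone fusion H1-Maroon1, whose stable expression can impair U2OS proliferation, possibly by disturbing chromatin. That is why it is deleted before packaging.

Your vectors, however, encode just the other three reporters. These suffice for G1, S and G2, and support U2OS movies of this length. Your gate also follows cycling cells, rather than the often arrested ones brightest for both Cdt1 and SLBP. The schedule can stand.

1. Seed an independent culture for each weekend at the same density.
2. Film for 60 hours with identical settings.
3. Segment on the three merged channels, and summarise phase lengths for each movie.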